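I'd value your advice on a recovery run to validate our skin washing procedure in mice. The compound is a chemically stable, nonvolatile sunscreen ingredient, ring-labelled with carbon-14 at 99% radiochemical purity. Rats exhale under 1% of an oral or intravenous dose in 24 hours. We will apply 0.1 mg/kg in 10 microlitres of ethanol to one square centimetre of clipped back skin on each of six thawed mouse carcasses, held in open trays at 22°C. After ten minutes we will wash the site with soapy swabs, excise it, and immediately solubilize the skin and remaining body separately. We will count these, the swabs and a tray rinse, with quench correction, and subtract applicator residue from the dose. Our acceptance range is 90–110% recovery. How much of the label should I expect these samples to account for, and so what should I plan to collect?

There are few ways for label to leave this system in ten minutes. Exhalation accounts for under 1% in living rats over a whole day, and your carcasses have neither breathing nor circulation. Residual enzymes or microbes will not turn a stable ring into appreciable carbon dioxide that quickly. The ethanol will evaporate from the open trays, but a nonvolatile compound stays behind at 22°C. Even if the entire radiochemical impurity were volatile, it would cost you only 1%.

Physical losses are similarly well covered. Ten microlitres may creep beyond the marked square, but anything on neighbouring fur is counted with the body, and anything that drips is in the tray rinse. Material left on the applicator is subtracted from the dose. A little may transfer to your instruments, though probably very little from skin that has already been washed.

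Could the label be present and still be miscounted? A 25 g mouse receives only 2.5 micrograms, but at ordinary carbon-14 specific activities that gives around a hundred thousand disintegrations per minute or more, which is ample. Coloured digests and soap reduce the light reaching the counter, and your quench correction addresses that. Fresh alkaline digests can add light through chemiluminescence, but it fades during the usual settling before counting. Label held in swab fibres can count poorly, although an ethanol-soluble compound should pass readily into the extractant or cocktail. With normal sample preparation, none of these is likely to use up a ten-point margin.

How the label divides between swabs and skin is harder to predict, since ethanol can carry compound into the outer layers and thawed skin may be more permeable. That affects the washing efficiency you measure, but it leaves the total unchanged because you count both.

I would expect about 95 to 100% recovery, with individual animals scattering a few points either side, and I am fairly confident you will meet your range. Collect the swabs, excised skin, remaining body and tray rinse as planned, without adding volatile traps.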